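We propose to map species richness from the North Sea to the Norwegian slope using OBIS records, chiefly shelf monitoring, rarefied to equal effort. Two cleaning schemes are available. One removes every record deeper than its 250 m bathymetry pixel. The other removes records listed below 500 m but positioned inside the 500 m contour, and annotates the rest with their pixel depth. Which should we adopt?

Review: Uneven effort is the obvious concern, and rarefaction addresses it. What matters more is that the first scheme allows no margin at a limit where many valid observations lie. Under such a rule, ordinary imprecision is enough to cause failure. Seabed samples probably fail this way, whole stations at a time, so the shelf could appear poorer in bottom fauna than it is.

Adopt the second scheme. Pixel deletion can cost about half of the records with depths, largely on the shelf, while the contour rule typically costs a few per thousand. Findings differ between groups, so try both on a random sample first.

The contour cannot detect errors within a zone, so use the pixel annotation as a second check. Flag records that exceed it by more than the reported depth accuracy, map them by source, and retain them for richness. Report contour exclusions and pixel flags as separate figures.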